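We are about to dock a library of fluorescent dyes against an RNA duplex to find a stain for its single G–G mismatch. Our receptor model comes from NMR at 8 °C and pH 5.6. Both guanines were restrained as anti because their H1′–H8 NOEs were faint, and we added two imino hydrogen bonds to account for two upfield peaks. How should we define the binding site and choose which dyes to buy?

Settle the receptor geometry first, because flipping a guanine changes the donors and acceptors that a dye meets in each groove. Your observations also fit a Hoogsteen pair whose partners take turns being syn. That motion can wash out the intense syn NOE, while cold acid preserves the signal of an exposed imino.

1. Remove distances taken from broadened peaks. Rebuild the pair with the anti imino donating to the syn O6 and the anti amino to the syn N7, leaving the syn imino free.
2. Before buying dyes, order a duplex with N1-methylguanosine at one mismatch position. Check for a C8 about 4 ppm downfield of anti values and an H1′–H8 NOE nearly as strong as cytosine H5–H6.
3. Verify that only the syn imino is lost and the others hardly move. Otherwise, the analogue may not describe your target.
4. If it passes, build both unmethylated orientations. Allow the syn residue trans α and γ torsions with a C3′-endo sugar, and do not compress the C1′–C1′ distance.

Center a docking box on the mismatch in each model, and shortlist dyes from both runs.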